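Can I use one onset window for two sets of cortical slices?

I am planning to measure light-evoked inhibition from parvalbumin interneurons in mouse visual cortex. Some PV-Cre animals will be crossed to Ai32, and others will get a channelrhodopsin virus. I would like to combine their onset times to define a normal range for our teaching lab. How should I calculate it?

Each onset time includes opsin activation, spike initiation and transmitter release, so it can reflect how the opsin was delivered. For striatal dopamine axons, Ai32 gives later currents than virus. Whether your interneurons behave likewise needs checking.

Record a known direct connection from them in several mice per route, using identical strong flashes. Compare mean single-sweep latency and its standard deviation separately, watching for drift. Low jitter cannot exclude a fixed delay. Pool only if confidence intervals rule out differences that would matter to your window. Otherwise, give each route its own range.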